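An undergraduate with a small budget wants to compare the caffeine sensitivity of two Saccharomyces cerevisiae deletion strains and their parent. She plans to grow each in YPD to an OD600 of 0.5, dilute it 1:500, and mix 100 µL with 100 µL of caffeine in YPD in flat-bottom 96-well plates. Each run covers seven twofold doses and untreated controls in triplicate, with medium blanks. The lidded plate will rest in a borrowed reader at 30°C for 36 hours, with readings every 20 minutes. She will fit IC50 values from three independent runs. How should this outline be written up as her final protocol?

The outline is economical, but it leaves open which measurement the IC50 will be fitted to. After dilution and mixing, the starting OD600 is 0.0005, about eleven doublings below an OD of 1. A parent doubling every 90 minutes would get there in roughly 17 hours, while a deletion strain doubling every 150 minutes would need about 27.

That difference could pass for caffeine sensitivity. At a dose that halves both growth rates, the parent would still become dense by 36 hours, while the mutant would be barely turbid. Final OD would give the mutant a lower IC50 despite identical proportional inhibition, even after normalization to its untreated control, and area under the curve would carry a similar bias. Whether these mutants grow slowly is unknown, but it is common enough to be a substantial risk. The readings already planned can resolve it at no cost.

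She can read each strain when its own untreated control leaves exponential growth, so that all are compared after similar numbers of control doublings.

That still assumes identical wells give identical curves. Does OD measure cell number when nothing keeps the cells suspended? Yeast settle and divide in place, so widely spaced founders might cover the light path unevenly. How many cells are enough has to be estimated from the little experimental evidence available, as no principle supplies the figure. Starts around 0.001 or lower tend to form scattered microcolonies and give erratic replicates, while about 0.01 usually grows as a smooth lawn. Simple shaking can clump the cells, so it is no dependable cure.

The final protocol should use a 1:25 dilution, gently mixed 1:1 with double-strength caffeine to give 0.01 in 200 µL. She should first grow four untreated wells per strain, checking for matching curves and even floors, and seed more heavily if they are speckled. The three runs then yield IC50 values from control-normalized ODs.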